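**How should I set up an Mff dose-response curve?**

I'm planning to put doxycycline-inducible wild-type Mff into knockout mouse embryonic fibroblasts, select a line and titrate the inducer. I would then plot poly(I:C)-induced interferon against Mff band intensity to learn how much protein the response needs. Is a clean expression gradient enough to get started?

**Best answer:** No. Stable wild-type Mff can be present in these cells yet fail to rescue, owing to heavy S146 phosphorylation. Whether inducible expression shares that problem is unsettled, so test yours.

Transfect induced cells, empty-vector knockouts and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C), matching doxycycline throughout. Measure IFN-β mRNA at 8 h against unstimulated wells. If yours fails, blot phosphorylated and total Mff and retest using transient wild-type Mff or stable S146A, which both rescue. Start titrating once induction climbs clearly above the knockout's, toward wild type.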